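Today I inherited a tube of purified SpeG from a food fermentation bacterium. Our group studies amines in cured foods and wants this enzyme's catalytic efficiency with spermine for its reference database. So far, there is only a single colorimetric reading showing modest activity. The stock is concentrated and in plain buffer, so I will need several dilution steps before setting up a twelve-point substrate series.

Those dilution tubes all need spermine. It binds between SpeG subunits and may switch them into a faster state. If I add polyamine-free enzyme last, I risk an S-shaped curve and roughly a thousandth of the primed efficiency. I will therefore hold the enzyme at each of my twelve concentrations, counting carryover, and only then add acetyl-CoA. No waiting time is established, so I will increase it until rates level off. Evidence across homologs is thin, so I will also include unprimed wells under the same conditions.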